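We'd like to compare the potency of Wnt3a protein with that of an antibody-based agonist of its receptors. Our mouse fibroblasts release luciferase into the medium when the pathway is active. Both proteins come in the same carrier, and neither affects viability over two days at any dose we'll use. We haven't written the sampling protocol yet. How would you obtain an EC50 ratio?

Most people would ask first about toxicity at the top doses, but your viability data cover that. I'd think about applying one protocol to such different molecules, because any fixed choice can serve one better and distort the gap. Medium designed for adult pituitary cells, for instance, hides most of newborn cells' advantage in forming organoids.

Your choice is when to sample. Early collection would favour the quicker protein and late collection the slower, so you could mistake a difference in speed for a fixed difference in potency. Ratios between STING agonists can depend strongly on readout time, though for Wnt this is only my suspicion.

To settle it, run wide, complete curves at perhaps 8, 24 and 48 hours. Compare onset through LRP6 phosphorylation at each protein's EC80, noting when you defined that dose. Report a single ratio if both EC50s shift alike, and otherwise one for each time.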